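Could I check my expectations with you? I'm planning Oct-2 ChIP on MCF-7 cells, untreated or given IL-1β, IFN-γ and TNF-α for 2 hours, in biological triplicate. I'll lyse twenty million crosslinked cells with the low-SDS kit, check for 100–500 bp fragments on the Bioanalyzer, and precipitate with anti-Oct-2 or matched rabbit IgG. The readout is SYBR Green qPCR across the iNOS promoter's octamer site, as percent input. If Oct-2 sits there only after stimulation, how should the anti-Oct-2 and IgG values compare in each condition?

A misleading result with good fragment sizes and clean IgG would have to arise at the precipitation, through something the anti-Oct-2 antibody captures and IgG does not.

General stickiness of beads or antibodies is a poor candidate. It does recover some promoter DNA, but matched IgG measures that background in each condition, including any increase as stimulated chromatin opens. To mimic recruitment, anti-Oct-2 would have to become several times stickier than IgG only after stimulation. That is unlikely with equal chromatin loads and washes, and an octamer-free amplicon would check it cheaply.

Cross-reaction with Oct-1 is less visible to these controls, since Oct-1 is widely expressed, binds the same octamer and has a closely related POU domain. It would matter if the antibody recognized that shared region well enough to precipitate substantial Oct-1. An antibody against the divergent terminal regions makes this unlikely, so the stated immunogen is worth checking.

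If Oct-2 occupies the site only after stimulation, untreated cells should give similarly low percent input with anti-Oct-2 and IgG. In stimulated cells, anti-Oct-2 should clearly exceed both its own IgG control and the untreated anti-Oct-2 value, while IgG stays about the same. As a rough illustration, background might be 0.01–0.05% of input, with the stimulated signal several times higher. That pattern would support induced occupancy within a few hundred base pairs of the octamer.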